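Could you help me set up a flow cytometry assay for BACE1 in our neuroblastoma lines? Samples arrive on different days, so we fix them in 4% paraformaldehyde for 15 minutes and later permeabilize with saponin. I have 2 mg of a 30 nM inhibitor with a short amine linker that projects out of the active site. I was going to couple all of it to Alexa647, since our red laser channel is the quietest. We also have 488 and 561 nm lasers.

Couple a small portion to Alexa488 first. A cytometer needs bound probe just as a microscope does, and the fluorophore can change an inhibitor's potency by two orders of magnitude even on a projecting linker. Cyanine conjugates such as yours can work on live overexpressers and then fail on fixed cells, however quiet the channel.

1. Run the conjugate and parent through the same inhibition assay, including wells with probe alone. Sulfonated rhodamines are only a starting choice based on sparse evidence, and a silicon rhodamine is no guaranteed far-red substitute.
2. Estimate the occupied fraction as c/(c + Kd), with c as free probe and IC50 as a rough stand-in for Kd. Aim for near saturation.
3. Split a sample into fixed and unfixed tubes, both with saponin because the probe is impermeant. Stain at 100 to 300 nM for 15 minutes at room temperature, then titrate.
4. Require the fluorescence shift to vanish in knockout cells and after pretreatment with about 2 µM unlabeled inhibitor.
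5. If only the unfixed tube shifts, try staining on arrival and fixing afterward.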